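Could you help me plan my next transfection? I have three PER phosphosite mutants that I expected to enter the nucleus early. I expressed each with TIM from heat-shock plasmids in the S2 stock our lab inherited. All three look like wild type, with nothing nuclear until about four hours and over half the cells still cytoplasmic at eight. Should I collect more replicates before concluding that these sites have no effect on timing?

Your wild type never gets into the nucleus in most cells, and that deserves attention first. PER rides on TIM, which needs importin α1, and some S2 stocks seem short of it. A shared transport bottleneck could make different mutants look identical however often you repeat them.

Blot your stock for importin α1, then test wild-type PER/TIM with constitutively expressed full-length importin α1 against empty vector. Wait about two days, give 30 minutes at 37°C, and sample hourly from zero to four hours, then at six and eight. On coded slides, classify at least 100 cells per condition as nuclear, uniform or cytoplasmic.

If importin advances or increases entry, rerun the mutants with an equal dose each, comparing onset and plateau. Retain wells without it, because excess could conceal small defects. PER plus importin without TIM should remain cytoplasmic.

The subline explanation rests on few replicates, so let your pilot decide. Check any timing claim in pacemaker neurons, since importin overexpression leaves the fly's period unchanged.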